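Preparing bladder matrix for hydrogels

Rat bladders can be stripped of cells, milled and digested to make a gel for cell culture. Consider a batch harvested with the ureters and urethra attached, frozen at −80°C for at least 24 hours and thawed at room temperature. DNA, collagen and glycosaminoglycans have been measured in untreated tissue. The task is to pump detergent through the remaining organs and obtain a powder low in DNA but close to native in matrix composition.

Cut off each bladder's apex before perfusing it. An intact bladder emptying through its urethra fills up, and although distension might seem to help detergent penetrate, it leaves two to three times more DNA. Expect also a thinner wall and the loss of half or more of the collagen and glycosaminoglycans, which free drainage largely preserves. Stretch damage and DNA settling from pooled fluid are plausible but unconfirmed explanations.

Connect both ureters with 26-gauge needles and pump at 3 ml/min, letting fluid leave the apex without backpressure. Clear or widen the opening whenever the organ swells. Run 1% Triton X-100 for 6 hours, deionized water for 1 hour, 1% sodium dodecyl sulfate for 2 hours and deionized water for 24 hours.

Support for this procedure is limited to rat bladders at this flow rate, so before milling, compare composition, wall thickness and DAPI staining with native tissue. The usual DNA limit of 50 ng/mg refers to dry weight, and reaching it may require a nuclease step. Test an extract for cytotoxicity before culturing cells.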